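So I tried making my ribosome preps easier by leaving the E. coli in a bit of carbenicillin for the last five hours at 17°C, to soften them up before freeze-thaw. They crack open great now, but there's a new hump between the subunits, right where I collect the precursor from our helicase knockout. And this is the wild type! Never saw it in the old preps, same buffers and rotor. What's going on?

My best bet is the carbenicillin. A drug needn't target ribosomes to add a peak: about one doubling in the cold with vancomycin, another cell wall inhibitor, can give a particle near 40S, just where the precursors from deaD or srmB knockouts sit. Carbenicillin may be doing the same, though that needs checking.

Lysis is the suspected cause, but is unconfirmed. Weakened cells can leak or lyse in culture or during harvest and washing, losing magnesium and exposing ribosomes to periplasmic RNase I. Nicked or loosened 50S then sediments more slowly. Prolonged growth arrest can also trigger ribosome breakdown.

If the 17°C step is also new, a real 50S intermediate is possible, since a temperature drop slows assembly. Wild type growing steadily in the cold usually accumulates very little, though.

To separate these, split one wild type culture four ways: your old growth conditions and five hours at 17°C, each with and without carbenicillin. Keep any warm drug exposure brief, and watch for falling OD or RNA in the medium as signs of lysis. Harvest at similar OD, open them all by your old method, and load equal A260. A hump that follows carbenicillin points to the drug, while one in both cold samples points to temperature. If none has it, suspect the freeze-thaw step with softened cells.

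Meanwhile, run RNA from the hump you already have, since position alone can't identify it. Intact 23S with untrimmed ends, checked by primer extension or RT-qPCR across the processing junction, supports a precursor. Fragmented 23S with mature ends suggests damage, and mostly 16S means you are looking at 30S-derived material.

I'd drop the pretreatment for these experiments, since either kind of particle would contaminate your knockout precursor. Instead, chill and pellet the cells quickly, resuspend in your usual magnesium buffer with 0.5 to 1 mg/ml lysozyme, and do two or three freeze-thaws, thawing in ice water. Follow with RNase-free DNase and, if needed, about 0.3% deoxycholate. Grinding frozen cells is a good fallback. Any knockout preps made with the pretreatment are worth repeating without it, alongside a matched wild type.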